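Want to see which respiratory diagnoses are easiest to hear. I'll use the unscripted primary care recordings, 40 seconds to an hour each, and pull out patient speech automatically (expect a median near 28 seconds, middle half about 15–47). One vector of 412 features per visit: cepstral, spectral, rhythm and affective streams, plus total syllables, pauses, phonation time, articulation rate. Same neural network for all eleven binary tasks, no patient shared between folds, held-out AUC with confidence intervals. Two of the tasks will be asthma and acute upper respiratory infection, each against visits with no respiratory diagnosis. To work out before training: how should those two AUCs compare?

I start with what is audible on the day. An acute upper respiratory infection usually prompts the visit, so congestion and laryngeal swelling are present during recording, altering resonance and voice quality. Asthma is often controlled at a routine appointment. Inhaled steroids can cause hoarseness and exacerbations shorten phrases, but only in some patients.

What else does automatic extraction do? It probably discards coughs, sniffs and breaths, and admits some clinician speech. That weakens both tasks, but to reverse their order it would have to remove most of the infection signal. Nasality and hoarseness live within the retained speech, and roughly 28 seconds should be enough to capture them in cepstral and spectral features. Asthma's breathing pattern seems more vulnerable to being chopped into short turns.

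Then I consider the totals for syllables, pauses and phonation time, which also measure how much someone talks. Could these outweigh the acoustics? They would need to differ substantially by diagnosis, whereas the spread in extracted speech probably owes much to clinician style, personality and extraction yield. The comparison visits also include both brief and lengthy consultations. I would expect a small contribution, unlikely to reverse the ranking, and a duration-only baseline would measure it cheaply.

I expect acute upper respiratory infection to have the higher AUC, roughly 0.65–0.75 against roughly 0.55–0.65 for asthma, although the intervals may overlap if cases are few. That ordering would fit an active infection being easier to hear than a chronic condition that is often quiet.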